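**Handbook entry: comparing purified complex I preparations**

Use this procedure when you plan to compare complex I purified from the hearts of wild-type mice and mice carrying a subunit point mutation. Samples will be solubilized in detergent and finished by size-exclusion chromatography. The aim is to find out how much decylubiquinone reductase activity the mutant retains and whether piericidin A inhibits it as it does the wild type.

Use ordinary NADH as the donor, and run each preparation with and without piericidin A. A different donor, deamino-NADH, is the default for Yarrowia complex I, where the alternative dehydrogenase NDH2 can co-purify and make an inactive mutant look active and resistant. These samples come from mice. Mammals have no NDH2, so that false rate cannot arise here.

1. Measure the protein concentration of each preparation and keep the stocks on ice. The comparison depends on adding a known amount of enzyme.
2. Prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and warm it to 32 °C. The lipid supports the solubilized enzyme, and a fixed temperature keeps rates comparable.
3. Add decylubiquinone to 200 µM and enzyme to 0.5 µg/mL. Decylubiquinone accepts electrons at the quinone site, so the assay covers the whole electron transfer path.
4. Add 1 µM piericidin A to one cuvette of each pair and the same volume of solvent to the other. The pair shows how much of the rate the inhibitor blocks.
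5. Start the reaction with 200 µM NADH and follow absorbance at 340 nm minus absorbance at 380 nm. The second wavelength helps to correct for changes in scattering.
6. Fit the linear part of the trace, because this represents steady turnover. Divide the decrease per minute by 4.81 mM⁻¹ cm⁻¹, the path length in centimeters and 0.0005 mg/mL to obtain µmol per minute per mg.
7. Subtract each inhibited rate from its uninhibited partner. The difference is the piericidin-sensitive activity of that preparation.

Report the NADH rates with and without inhibitor for both genotypes, give the percentage inhibition for each, and express the mutant's piericidin-sensitive activity as a percentage of wild type.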